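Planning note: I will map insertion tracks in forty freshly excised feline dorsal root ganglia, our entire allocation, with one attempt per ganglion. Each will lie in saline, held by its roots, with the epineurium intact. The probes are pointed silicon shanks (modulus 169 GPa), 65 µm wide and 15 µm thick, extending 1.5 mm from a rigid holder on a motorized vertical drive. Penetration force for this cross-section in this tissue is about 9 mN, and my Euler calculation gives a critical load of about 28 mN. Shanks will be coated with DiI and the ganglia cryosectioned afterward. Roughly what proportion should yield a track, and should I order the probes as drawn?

We seem to have a threefold margin, so let us see what it assumes. The weak-axis second moment is 65 × 15³/12, or about 18,300 µm⁴. With the stated modulus and length, we recover 28 mN for a clamped base and a pinned tip. If the tip can move sideways freely, the critical load falls to 3.4 mN, well below the 9 mN needed.

The rigid holder justifies the clamp, and a thin DiI coat hardly changes the mechanics. The pin is less secure. A sharp point can seat in its own dimple, which would serve in well-anchored tissue. Here, though, it meets a tough, wet, convex capsule on a ganglion held only by its roots. Even if the point catches, the ganglion can roll or slide, carrying the tip sideways while the shank bows and snaps.

How much restraint do we need? The scale is load divided by length, 9 mN over 1.5 mm, and the full calculation gives about 5 mN per millimeter of sideways movement. If we guess at two roots, each 10 mm long under 10 mN of tension, they supply only about 2 mN per millimeter and resist rolling poorly. Contact with the dish may add enough, but nothing stated ensures it.

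We therefore cannot expect nearly forty tracks. Shanks could buckle before puncture in most ganglia, possibly almost all, although the proportion depends on restraint we have only guessed at. Since every attempt shares the same mounting, failures would tend to occur together.

We can remove that dependence by designing for a free tip. Shortening to 0.6 mm gives about 21 mN but sacrifices depth. Doubling the thickness to 30 µm keeps the reach and gives about 27 mN, still above the roughly 18 mN needed if penetration force scales with area.

The buckling risk is too high to order as drawn. We should order 30 µm shanks, accepting a thicker track, and confirm penetration on similarly mounted, expendable sheathed tissue before using any of the forty.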